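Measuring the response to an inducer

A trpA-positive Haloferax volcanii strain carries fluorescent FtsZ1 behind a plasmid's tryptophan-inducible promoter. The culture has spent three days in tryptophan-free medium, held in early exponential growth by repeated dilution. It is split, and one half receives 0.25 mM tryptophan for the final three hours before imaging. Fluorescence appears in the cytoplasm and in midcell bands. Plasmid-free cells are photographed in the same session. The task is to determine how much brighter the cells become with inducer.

Culture history determines whether an uninduced sample makes a good baseline. In stationary phase, leaky expression of a stable, polymerizing fusion can produce dim spots in as many cells as show bright foci under continuous induction. Such cultures need 12 to 18 hours of regrowth, and their persistent induced foci are probably aggregates.

These cells, however, have been dividing throughout, so growth has continually diluted the fusion. Induction was brief, and the signal lies where FtsZ1 belongs. The untreated half is already a suitable baseline, and an ordinary comparison is appropriate.

1. Confirm that all samples were imaged with the same illumination, exposure and gain, and that the brightest bands do not saturate the detector.
2. Outline cells in the transmitted-light image, so that faint cells are as likely to be included as bright ones.
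3. For each cell, subtract the mean of a nearby empty region from its mean pixel value.
4. Plot the distributions for induced, uninduced and plasmid-free cells together. A logarithmic axis helps if they span a wide range.
5. Average the corrected values within each culture. Calculate fold induction as (induced − plasmid-free) / (uninduced − plasmid-free). If the denominator cannot be distinguished from zero, report the difference between induced and uninduced cells instead.
6. Repeat with independently grown cultures, and use the variation between them to express uncertainty.

Faint rings in the untreated half are compatible with low basal expression and belong in the baseline. No additional regrowth or clearance series is needed. Report the result as the increase in cellular fluorescence after three hours at 0.25 mM tryptophan.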